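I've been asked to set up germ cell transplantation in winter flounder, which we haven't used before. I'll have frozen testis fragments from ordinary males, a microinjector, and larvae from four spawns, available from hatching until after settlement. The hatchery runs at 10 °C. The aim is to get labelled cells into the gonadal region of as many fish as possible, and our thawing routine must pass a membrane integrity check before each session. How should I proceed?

Dead donor cells would be most people's first worry, but the integrity check should catch a bad thaw.

What remains open is when to intervene in an animal that keeps changing. My instinct is to get in before immunity matures. But a forming organ probably accepts newcomers for a limited time, and that need not coincide with the first day I can inject. If I follow my instinct, I might build a needlessly low yield into every future flounder experiment.

In Senegalese sole, the right choice is the onset of metamorphosis, which gives about one positive in four, over twice the yield of younger or older larvae. That falls near day 10 at 22 °C, a date I can't borrow for another species in much colder water. Even the stage is only a lead.

So I'll follow each spawn daily and inject equal doses before metamorphosis, at the first eye migration and after settlement, keeping uninjected siblings throughout. Three weeks after each session I'll score incorporation and survival separately, then write the best stage into our protocol.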